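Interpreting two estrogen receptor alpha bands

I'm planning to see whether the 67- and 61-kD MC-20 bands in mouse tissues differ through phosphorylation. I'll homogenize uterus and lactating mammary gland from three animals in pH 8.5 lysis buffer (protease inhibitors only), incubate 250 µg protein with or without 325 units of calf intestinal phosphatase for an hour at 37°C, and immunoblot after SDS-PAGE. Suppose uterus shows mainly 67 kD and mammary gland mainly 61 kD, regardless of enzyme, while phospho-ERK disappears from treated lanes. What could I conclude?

The obvious reading is that phosphorylation does not account for the difference between the bands. If the 67-kD species were a phosphorylated form of the 61-kD species, phosphatase should move the uterine band down toward the mammary one. It stays put, while the loss of phospho-ERK shows that the enzyme worked in these lysates. The survival of phospho-ERK in the untreated lanes also shows that omitting phosphatase inhibitors did not simply strip your controls of phosphate.

Could extraction at pH 8.5 have distorted the pattern? To undo the conclusion, the buffer would have to create the tissue difference or hide a shift caused by the enzyme. However, pH 8.5 is mild, close to that of many routine Tris buffers, and serine, threonine and tyrosine phosphates are chemically stable there. Once the samples are denatured in SDS sample buffer and stacked in the gel, the extraction pH has essentially no bearing on migration. It might modestly change how much receptor you recover, but treated and untreated aliquots come from the same extract, and you are comparing band positions. Both bands also still appear at the sizes you set out to study, so the buffer has preserved the difference you wanted to test.

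The straightforward reading holds. With the same result in all three animals, you can conclude that the roughly 6-kD difference between the uterine and mammary MC-20 bands is not due to phosphate that calf intestinal phosphatase can remove. Either protein may still be phosphorylated, since many phosphates cause no visible shift. The size difference most likely has another basis, such as alternative splicing, a different translation start, proteolytic processing or another modification, which this experiment does not distinguish.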